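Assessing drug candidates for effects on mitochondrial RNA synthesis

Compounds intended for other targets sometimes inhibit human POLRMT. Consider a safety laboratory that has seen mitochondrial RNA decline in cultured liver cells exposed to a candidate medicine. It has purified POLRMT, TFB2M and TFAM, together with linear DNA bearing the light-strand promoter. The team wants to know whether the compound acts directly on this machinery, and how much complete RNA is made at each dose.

Start the transcripts with the RNA trinucleotide corresponding to +1 through +3, carrying a labeled 5′ phosphate. Despite being a homopolymer, it primes accurately. The conventional dinucleotide wastes label in slippage and dead-end products, and the +2 to +4 trimer performs poorly despite ending on a different base. Either should weaken the signal before any drug is added, by an amount that remains uncertain.

Validate the assay without compound. The repeated nucleotide alone should yield no ladder, the +4 nucleotide alone should add one residue, and all four unlabeled NTPs must yield full-length RNA.

Combine approximately 100 nM DNA with POLRMT and TFB2M at 1 µM each. Optimize TFAM near 300 nM, and use a saturating primer concentration that exceeds product. Stop the dose series and solvent control during linear synthesis, generally within 5–15 minutes.

Resolve the samples on a denaturing gel that retains unextended primer. Primed RNA concentration is the fraction of lane signal in the run-off band multiplied by total primer concentration. Plot this against dose.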